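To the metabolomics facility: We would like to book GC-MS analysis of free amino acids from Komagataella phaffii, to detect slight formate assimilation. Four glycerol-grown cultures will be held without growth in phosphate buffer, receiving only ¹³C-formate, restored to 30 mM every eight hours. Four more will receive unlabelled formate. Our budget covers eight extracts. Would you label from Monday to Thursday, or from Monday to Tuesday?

Thank you for the details. Your whole result will rest on one sample of pools that are constantly being drained and refilled. A signal in such a system lasts only while its input keeps up, so a long experiment can outlive it. Neuroscientists meet this after destroying serotonin fibres locally in rat orbitofrontal cortex. Three months later serotonin can be normal, probably through regrowth, and a successful lesion appears to have failed.

Your return towards baseline would come from unlabelled carbon replacing ¹³C. Formate yields little energy, so the cells probably starve, stop assimilating and recycle their glycerol-derived biomass. Thursday's extracts would understate incorporation, perhaps enough for you to report none.

Please book Tuesday, at about 24 hours. In similar non-growing cultures in minimal medium, enrichment declines by 72 hours even with regular feeding, with methionine the only known exception. Few times have been tested, so also measure formate at each feed. Subtract what remains from the concentration after the previous feed, and divide by elapsed time and cell density. If that rate plunges before the day is up, quench all eight cultures then.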